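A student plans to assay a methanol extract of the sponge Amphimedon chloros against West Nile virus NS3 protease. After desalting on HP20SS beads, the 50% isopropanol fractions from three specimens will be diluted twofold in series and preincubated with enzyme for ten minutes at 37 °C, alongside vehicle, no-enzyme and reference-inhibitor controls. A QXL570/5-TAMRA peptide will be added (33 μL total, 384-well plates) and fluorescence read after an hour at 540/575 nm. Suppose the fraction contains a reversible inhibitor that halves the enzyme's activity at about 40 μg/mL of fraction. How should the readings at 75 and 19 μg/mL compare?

The 75 μg/mL wells should be clearly dimmer than the 19 μg/mL wells, with roughly half the signal after subtracting the no-enzyme background. Expect about 35% of the vehicle signal at 75 μg/mL and about 68% at 19 μg/mL.

In the intact peptide, QXL570 quenches TAMRA. Cleavage separates them, so fluorescence tracks the amount of product, provided the reaction stays approximately linear over the hour. For simple reversible inhibition, the fraction of activity remaining is 1/(1 + concentration/IC50). With an IC50 of 40 μg/mL, this gives 1/(1 + 75/40) = 0.35 and 1/(1 + 19/40) = 0.68. These are rough estimates, and a steeper inhibition curve would widen the gap.

An extract could also lower the reading by absorbing light or quenching TAMRA directly. To matter here, it would need to absorb strongly at 540–575 nm or bind the dye tightly. Most sponge metabolites absorb at shorter wavelengths, the light path is only about 3 mm, and 75 μg/mL amounts to a few tenths of a millimolar at most for typical small molecules, too little for appreciable collisional quenching. Any small loss would also be greater at the higher dose, so it would not reverse the order.

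The two readings should thus fall on either side of half-maximal activity, with about 65% inhibition at the higher concentration and about 32% at the lower.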